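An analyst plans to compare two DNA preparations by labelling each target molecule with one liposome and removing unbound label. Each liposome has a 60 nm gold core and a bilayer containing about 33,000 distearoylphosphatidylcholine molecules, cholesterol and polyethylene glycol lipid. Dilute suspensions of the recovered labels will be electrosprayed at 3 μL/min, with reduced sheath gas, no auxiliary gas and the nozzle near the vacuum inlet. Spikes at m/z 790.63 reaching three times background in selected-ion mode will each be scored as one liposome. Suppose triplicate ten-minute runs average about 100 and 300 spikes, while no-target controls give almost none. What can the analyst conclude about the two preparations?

The signal at m/z 790.63 fits protonated distearoylphosphatidylcholine, and the nearly empty controls argue against chemical noise or unbound label as its main source. A wrong answer would therefore have to arise in converting real, target-dependent liposomes into spikes, a step that blanks cannot test.

The first possibility is missed liposomes. If roughly one lipid in a thousand to one in ten thousand yielded a detected ion, each liposome would give only about 3 to 30 ions. Some would fall below threshold or between acquisitions, even with the source arranged for efficient sampling. This could greatly reduce the absolute count. However, identical labels in the same washed medium should be missed in the same proportion. Creating a threefold difference would require a large change in spray efficiency or background between preparations, for which there is no evident cause.

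The second is that spikes and liposomes might not correspond one to one. At 300 events in 600 seconds, arrivals average two seconds apart. With an assumed event window of roughly 0.1 second, overlap loses only a few percent. Aggregation would merge events and rupture could split or erase them, but dilute, PEG-coated, rigid bilayers on solid cores should resist both before spraying. Any such effect would also have to differ substantially between samples. Similar spike-height distributions would support that it does not.

The analyst can reasonably conclude that the second preparation contains about three times as much labelled target as the first, given equal input volumes, recovery and dilution. Each run consumes 30 μL, giving about 3.3 and 10 detected events per microlitre, and counting error on the pooled ratio is roughly 7%. Absolute DNA copy numbers require known standards carried through the whole procedure.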